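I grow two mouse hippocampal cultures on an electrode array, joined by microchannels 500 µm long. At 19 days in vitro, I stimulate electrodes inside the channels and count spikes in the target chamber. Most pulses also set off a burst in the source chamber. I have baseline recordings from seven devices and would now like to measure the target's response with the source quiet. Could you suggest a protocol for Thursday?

Add CPP and CNQX, 50 µM each, to the source chamber. Your pulses send spikes backward into that culture, and blocking its NMDA and AMPA/kainate receptors stops those spikes from recruiting a burst while the axons keep conducting.

Avoid tetrodotoxin (TTX) here. It can remove roughly nine tenths of your evoked target responses, even against a flow calculated to exclude it. Seepage onto the stimulated axons is the likely, though unconfirmed, reason. Spontaneous target firing can look normal throughout, so it will give you no warning.

On Thursday, take a fresh baseline with 200 biphasic pulses (±800 mV, 260 µs per phase, 3 seconds apart). Repeat after a sham medium exchange and again after adding the antagonists, waiting 20 minutes after each handling. Keep the target's fluid surface about 2 mm above the source's.

Count spikes per electrode 10–300 ms after each pulse on both sides. Source bursts should disappear, although isolated spikes may remain, and target counts should stay near baseline. If they fade, check whether the antagonists have reached the target.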